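Dear colleague,

Whatever a model is wrongly told, it makes up for somewhere else. Tell an NMR fit that bound and free protein lose signal at the same rate, when the complex loses it much faster, and it finds too little complex while still matching the data.

Tell an MRI analysis that the fluid around the brain carries no labelled water, and it hands that fluid's signal to the cortex, exaggerating blood flow there. Neither analysis is able to question its instructions.

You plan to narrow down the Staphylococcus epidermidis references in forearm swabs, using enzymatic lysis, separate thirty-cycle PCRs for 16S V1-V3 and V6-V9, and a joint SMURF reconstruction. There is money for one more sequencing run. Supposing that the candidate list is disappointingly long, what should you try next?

Your model also has an untested instruction to compensate for: each reference must contribute equally wherever it amplifies. PCR bias leaves surplus reads, and references amplifying in just one region can receive them, as the cortex receives the fluid's signal. Miscalled bases lengthen the list further. Buying more reads would preserve the bias.

Try each region alone first. Joint fitting is no intersection of lists, and a considerable minority of species are resolved better by one region. Rerun the whole community without changing settings. Pool all S. epidermidis groups, share each frequency equally among its members, and normalise to proportions p. Compare exp(−Σ p ln p) across the three runs, reporting every value. Adopt the lowest-scoring list provisionally and, since shorter needn't mean correct, test it against an isolate's full-length Sanger sequence.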